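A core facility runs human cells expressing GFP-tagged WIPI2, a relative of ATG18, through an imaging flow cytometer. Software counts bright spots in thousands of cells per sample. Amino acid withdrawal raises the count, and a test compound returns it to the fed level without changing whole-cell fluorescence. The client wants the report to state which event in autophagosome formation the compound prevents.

Start with what makes the software count a spot. Suppose a cell has N membrane sites, each holding m tagged molecules. Its bound pool is M = N × m. A site is counted only when m exceeds a threshold T set by background and optics.

In this simple model, the count equals N when m exceeds T and zero otherwise. A zero therefore limits m but does not determine M. Failed recruitment gives zero, and so do numerous stalled sites that together hold more protein than normal. Measuring more cells cannot distinguish them, so M needs a measurement that is independent of clustering.

1. Prepare fed, starved-plus-vehicle and starved-plus-compound cultures, matching the cytometry dose and timing.

2. Break the cells in cold sucrose buffer without detergent, so membranes survive. Clear twice at 1,600 × g for 15 minutes and retain some lysate. Spin the remainder at 137,000 × g for 20 minutes, which collects membranes whether or not they were visible.

3. Immunoblot lysate, supernatant and pellet for WIPI2 and ATG12–ATG5. Check separation with markers suited to these cells, such as calnexin for membranes and lactate dehydrogenase for cytosol.

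4. A pellet band scales with both binding and membrane recovery. Dividing by calnexin cancels recovery, giving A = (treated target/calnexin) ÷ (vehicle target/calnexin) within each experiment.

5. Binding does not establish lipidation, so separately blot for LC3-II, a lipidated human ATG8, using ATG5-null cells to identify it. Sample early, with and without a lysosomal inhibitor, to distinguish production from degradation.

If A falls well below one while totals hold, recruitment or retention is probably impaired. If A is near or above one while LC3-II production falls, the block probably follows association and lies at or before lipidation. If both are preserved, suspect an assembly defect.

Tiny stalled sites remain an inference, and flotation should be used to test for aggregates. Until the blots exist, the report can say only that the compound prevents detectable spots.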